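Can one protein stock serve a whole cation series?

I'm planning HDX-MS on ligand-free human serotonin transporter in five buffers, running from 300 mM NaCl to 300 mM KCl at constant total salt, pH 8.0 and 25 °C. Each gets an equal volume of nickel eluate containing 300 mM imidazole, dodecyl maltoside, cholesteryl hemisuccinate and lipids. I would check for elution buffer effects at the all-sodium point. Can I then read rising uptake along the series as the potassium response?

You would risk overstating the rise at the potassium end, or missing protection there, while your control told you all was well. With this transporter, samples containing imidazole exchange more in several regions in KCl but show little change in NaCl. You have put your check at the very point that is blind to the problem. My money is on the imidazole itself, though stray sodium or handling might chip in.

Give each of the five buffers its own dialyzed aliquot, and label each in deuterated buffer of the same composition. Count a trend as an ion response only when it shows up in those samples. Don't be alarmed if extracellular loop 3 and the intracellular part of TM12 still go up. They lie in the affected regions, but they also have real potassium responses.

To see what the shortcut would cost, run both endpoints three ways: diluted, dialyzed, and dialyzed with pH-matched imidazole restored to the carryover level. Use triplicates at two or three times. For the series itself, use the five dialyzed stocks.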